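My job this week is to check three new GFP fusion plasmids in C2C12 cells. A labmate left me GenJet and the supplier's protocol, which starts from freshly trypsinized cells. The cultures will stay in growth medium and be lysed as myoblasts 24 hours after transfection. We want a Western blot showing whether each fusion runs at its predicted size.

Expression in myotubes depends on the cells fusing after they take up DNA, and GenJet treatment in suspension impairs that fusion. If I needed myotubes, I would transfect an attached layer at about 95% confluence and differentiate it some 3.5 hours later. But my lysates come from myoblasts the next day, so no band on this blot depends on fusion. I'll follow the supplier's suspension protocol, replate in growth medium, and check that the cells have attached. Then I'll blot for GFP alongside an untransfected control.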